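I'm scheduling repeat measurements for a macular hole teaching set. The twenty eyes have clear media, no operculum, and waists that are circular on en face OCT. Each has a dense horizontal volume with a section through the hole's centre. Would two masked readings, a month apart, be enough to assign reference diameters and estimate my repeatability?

Rereading sections that share one orientation cannot expose width hidden in another. That often matters here, because minimum linear diameter is the narrowest gap in the widest meridian. Oval holes usually point away from horizontal, so they read low and can slip beneath a size cutoff.

This requires a long axis to miss, and your circular waists have none. A central horizontal section gives the same gap as any other meridian. Go ahead with the two sessions and average each pair for the reference value. Plot differences against means, and report twice the standard deviation of the differences as your repeatability.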